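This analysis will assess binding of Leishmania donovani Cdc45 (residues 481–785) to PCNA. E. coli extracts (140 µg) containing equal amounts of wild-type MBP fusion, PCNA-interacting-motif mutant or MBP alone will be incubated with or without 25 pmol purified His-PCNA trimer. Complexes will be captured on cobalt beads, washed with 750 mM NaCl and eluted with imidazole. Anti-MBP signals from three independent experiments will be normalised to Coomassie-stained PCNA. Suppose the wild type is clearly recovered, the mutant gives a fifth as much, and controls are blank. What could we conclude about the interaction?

Your controls deal with the simplest alternatives. Blank lanes without PCNA show that the fusion isn't just sticking to cobalt beads or sedimenting as aggregates, and blank MBP lanes show that the tag isn't responsible. Equal inputs and normalisation to recovered PCNA make the comparison fair. Your 25 pmol of trimer is roughly 2–3 µg, comfortably visible by Coomassie.

Because the fusion is supplied in crude extract, an E. coli component could in principle bridge it to PCNA. To explain your result, though, it would have to bind both Leishmania proteins, hold both through 750 mM NaCl and depend on the very motif expected to contact PCNA. E. coli has no PCNA or Cdc45 replication machinery, and its own beta clamp has no evident reason to bind PCNA. Bridging by DNA is also unlikely at that salt concentration. Direct docking of the motif into PCNA's hydrophobic pocket is a much simpler explanation and fits the salt resistance.

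The mutation could also reduce binding by disturbing the fragment's fold. That would need a substantial structural change, whereas altering the motif's contact residues is sufficient to explain a fivefold loss. Equal amounts of soluble, full-sized fusion would be reassuring, though not proof of identical folding.

You could conclude that Cdc45 residues 481–785 bind PCNA specifically in vitro, most likely directly, and that the motif is a major determinant of binding. The remaining fifth could reflect a partly functional motif or additional contacts. It doesn't imply a fivefold change in affinity, since recovery after washing also depends on dissociation rate. Repeating with purified fusion would formally establish directness, while binding by full-length Cdc45 in the parasite is a separate question.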